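A hasty reader takes a shifted protein unfolding curve as proof of a sturdier core. Yet circular dichroism senses every helix, and the usual fit allows only folded and unfolded states. Stabilizing one floppy outer helix can be scored as a large overall gain, probably because separate transitions blend together.

Neutron scattering from oil-water mixtures is likewise fitted with a ready-made picture, a single blurred boundary. Sugar surfactants probably add a layer that this picture omits, and the fitted boundary area comes out too large. Both fits can look good, probably because their adjustable numbers make up for a faulty premise.

**Exercise**

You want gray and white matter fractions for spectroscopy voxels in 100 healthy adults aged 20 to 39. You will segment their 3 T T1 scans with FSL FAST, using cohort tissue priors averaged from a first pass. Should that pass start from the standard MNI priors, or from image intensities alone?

**Solution**

The first option gives every fit the same outside premise, so the results will tend to bend the same way. MNI priors take the place of the two states or the single boundary, and tissue fractions are the adjustable numbers. The analogies cannot give the direction, but MNI initialization appears to favor white matter over gray. Your metabolite concentrations could then be corrected for the wrong tissue mixture.

Choose intensities alone. MNI priors can bias FAST even when they only initialize it, and averaging hands part of that bias to the cohort priors. Segment the bias-corrected, extracted brains in native space without priors. Build a template for each decade, warp the partial volume maps to it, and average each tissue. Resegment with the matching priors (`-A`, transform in `-a`), adding `-P` so that they also guide the final classification.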